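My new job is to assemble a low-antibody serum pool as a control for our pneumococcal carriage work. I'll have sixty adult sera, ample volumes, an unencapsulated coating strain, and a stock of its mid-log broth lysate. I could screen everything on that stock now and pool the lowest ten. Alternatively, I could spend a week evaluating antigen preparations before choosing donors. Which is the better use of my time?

I'd be selecting on absence of signal, using cells cultured quite differently from those the donors met. Microbes adjust their protein repertoire to their surroundings, so a quiet well can mean either that antibody is lacking or that its target is.

Adults acquire much of their pneumococcal antibody from aggregates and biofilms in the nasopharynx, and my stock represents young, free-living cells. Some of my lowest ten could have plenty of antibody that it barely detects. Once I've mixed them in, I can't take them out.

I'll take the week. Broth lysate understates carriage antibody relative to biofilm lysate, probably through differences in protein content, though the human evidence is thin. Poor biofilm formers add little, so a crystal violet stain will decide whether I need another strain. I'll dilute a culture 1:100 into Todd-Hewitt broth with 0.5% yeast extract, leave it in a polystyrene dish for 24 hours, and collect the washed layer. After lysing it alongside fresh mid-log cells, I'll coat both at 2 µg/mL and pool only donors who are low on both.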